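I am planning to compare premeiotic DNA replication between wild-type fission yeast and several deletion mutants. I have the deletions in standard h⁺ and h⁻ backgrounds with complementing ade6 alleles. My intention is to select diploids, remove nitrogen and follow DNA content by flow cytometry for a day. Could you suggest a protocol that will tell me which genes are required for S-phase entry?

The most valuable change is to use parents that cannot switch mating type. Complementation at ade6 selects diploids without stabilizing mat1, so even wild-type cultures contain cells that mate or express only one type. Meiosis needs both types, so single-type cells should sit at 2C and look blocked, while mated cells swell the higher peaks. Neither colony color nor bulk PCR excludes this mixture.

1. Make prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 parents. The H1 deletion prevents switching.
2. Link natMX to one mat1 allele and hphMX to the other. Introduce each test deletion into both parents with a third marker, and include distinct fluorescent reporters driven by the map3 (P) and mam1 (M) promoters.
3. Mate on malt extract agar and streak the next day onto yeast extract agar with nourseothricin and hygromycin. Pick fresh colonies, since overgrown diploids can enter meiosis.
4. Inoculate minimal sporulation liquid containing nitrogen but no amino acids at OD600 0.025. Grow overnight to 0.3–0.5, wash three times in nitrogen-free medium and resuspend at 0.5.
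5. Sample through the day, alongside mei3Δ as a 2C arrest control and mei4Δ as a control that replicates without sporulating.
6. Confirm that starved cells lie mostly on the diagonal of a two-reporter plot, and that wild type sporulates within 24 hours without mating.
7. Gate out clumps, expecting to keep roughly 70–95% of cells, and compare DNA profiles. Inspect the samples microscopically, because 4C cells need not be meiotic. Wild-type events below 2C are probably spores.

If rebuilding is impossible, add the reporters to your existing strains and analyze only small, double-positive starved cells.

Switching is an inferred explanation, since this design also changes the selection, and the affected fraction is poorly known. The reporter plot will show how uniform your own cultures are. Do not count on tight synchrony.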